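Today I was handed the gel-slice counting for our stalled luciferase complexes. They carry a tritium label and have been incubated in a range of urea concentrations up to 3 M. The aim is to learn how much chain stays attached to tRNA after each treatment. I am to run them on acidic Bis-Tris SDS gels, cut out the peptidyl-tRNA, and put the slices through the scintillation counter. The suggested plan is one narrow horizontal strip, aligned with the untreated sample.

A straight cut could miss my band. Intermediate urea concentrations can make peptidyl-tRNA run lower despite SDS, and I would mistake the missing counts for chain release. The evidence comes from one protein system, so I need to check ours.

I will first image a pilot gel by fluorography, loading each sample with and without RNase A treatment after the urea incubation. If a dip disappears on digestion, leaving level free chains, it depends on tRNA and does not indicate cleavage or unfolding. Then I will cut each lane at its own band position.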